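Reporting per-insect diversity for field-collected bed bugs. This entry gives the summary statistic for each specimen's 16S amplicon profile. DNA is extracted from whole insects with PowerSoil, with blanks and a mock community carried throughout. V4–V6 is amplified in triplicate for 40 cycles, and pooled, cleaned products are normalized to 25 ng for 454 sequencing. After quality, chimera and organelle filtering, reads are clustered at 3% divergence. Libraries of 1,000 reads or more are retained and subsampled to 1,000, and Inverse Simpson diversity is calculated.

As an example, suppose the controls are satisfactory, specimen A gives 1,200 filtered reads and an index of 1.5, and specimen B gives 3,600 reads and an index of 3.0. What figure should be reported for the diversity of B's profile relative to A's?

If the comparison proved wrong despite good controls, the first step I would revisit is sampling depth, since B had three times as many reads as A. However, both indices were calculated from 1,000 reads, which removes that advantage. Inverse Simpson also depends on squared proportions, so missed rare taxa barely register. A taxon at 0.1% contributes 0.000001 to sums of about 0.67 for A and 0.33 for B. Sampling noise should be roughly a few percent, far short of a twofold difference.

The other step that blanks and a mock cannot fully check is amplification from a whole insect. Bed bugs carry abundant endosymbionts, notably Wolbachia, and 16S copy number and 40 PCR cycles can shift their apparent proportions. That would matter if you were claiming species richness or diversity by cell count, but you are describing identically processed amplicon profiles, and symbiont dominance is a real feature of those.

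Report B's profile as twice as diverse as A's by Inverse Simpson, with 3.0 versus 1.5 effective OTUs at 3% divergence and 1,000 reads each. The index is an effective number of equally abundant types, so the ratio of 2.0 is meaningful and needs no further depth correction.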